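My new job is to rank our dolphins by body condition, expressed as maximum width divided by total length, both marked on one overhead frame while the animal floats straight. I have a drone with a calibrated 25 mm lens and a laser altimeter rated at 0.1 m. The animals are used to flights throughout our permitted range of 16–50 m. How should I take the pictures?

My instinct is to go low for clear body edges. I hesitate because a short camera distance makes any ranging mistake a bigger share of the scale. Over water that mistake is probably 0.3–0.4 m, and lengths in metres come out two to three times noisier at 16 m than at 40–50 m.

For that to hurt me, though, the scale has to survive into my final number. It doesn't. If the height reads 2% too great, width and length in that frame both grow by 2%, and their ratio is unchanged. I can simply divide the pixel counts.

What does matter is placing the edges of a fairly narrow body, and more pixels help with that. I'll fly at 16 m, centre each animal, keep sharp frames without roll, and rank the dolphins by their mean ratios.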